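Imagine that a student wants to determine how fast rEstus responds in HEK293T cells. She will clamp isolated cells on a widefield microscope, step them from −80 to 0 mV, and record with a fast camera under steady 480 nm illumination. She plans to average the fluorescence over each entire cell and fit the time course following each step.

**Question 1. In what kind of rEstus measurement can averaging over an entire HEK293T cell mislead?**

It can mislead when F480/F400 is converted to absolute voltage. Widefield images show internal spots that are much more evident at 400 nm than at 480 nm. Counting them decreases the ratio, and a calibration based on membrane pixels then assigns too depolarized a value.

**Question 2. Does that affect this student's measurement?**

No, it does not. She excites only at 480 nm, so additional fluorescence excited at 400 nm plays no part in her data. The amplifier sets the voltage, and she is measuring only how quickly the fluorescence follows it.

**Question 3. How should she analyze the recordings?**

She should take the whole-cell mean in each frame, subtract background and normalize to the level before the step. After aligning and averaging repeated sweeps, she can fit F(t) = Ffinal + (Finitial − Ffinal)·exp(−t/τ), adding a second exponential if needed. She should keep her planned regions and report the fitted time constants.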